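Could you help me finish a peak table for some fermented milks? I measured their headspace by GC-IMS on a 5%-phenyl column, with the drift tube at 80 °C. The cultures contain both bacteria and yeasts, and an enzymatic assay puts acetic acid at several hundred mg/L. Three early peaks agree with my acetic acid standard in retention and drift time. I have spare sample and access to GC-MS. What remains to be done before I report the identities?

Hold back the acetic acid label for now. Your assay establishes that the acid is present, but IMS can miss it in fermented milk even at about 700 mg/L. These cultures can also make ethyl acetate and diacetyl, and on some setups the ester imitates two acid peaks while diacetyl imitates a third. Other setups resolve them. Because experience is mixed, check yours as follows.

1. Inject acetic acid, ethyl acetate, diacetyl and ethanol individually, and map overlaps before naming monomers, dimers or trimers. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Give most attention to whether the acid responds in your matrix. Measure a similar milk with little yeast activity and at least as much assayed acid, or spike in acid at matched pH. If the peaks do not appear or grow, the acid is an unlikely source.

3. In that event, tentatively rename only peaks matching your own ethyl acetate or diacetyl standards. Record the overlap and take acetic acid from the enzymatic assay.

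4. Seek GC-MS confirmation. A scan starting above m/z 47 avoids ethanol but loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

5. If peaks overlap and your hardware permits, run 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, possibly onto another acid peak, so cover the whole range and watch for a mixed dimer. Noise increases too, so take the lowest cleanly separating temperature, perhaps near 120 °C. Alternatively, a polar column should remove the coelution.

6. Repeat the standards at your chosen temperature and verify separation in an ethanol-rich sample, checking ethyl acetate separately. Better separation need not bring better sensitivity.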